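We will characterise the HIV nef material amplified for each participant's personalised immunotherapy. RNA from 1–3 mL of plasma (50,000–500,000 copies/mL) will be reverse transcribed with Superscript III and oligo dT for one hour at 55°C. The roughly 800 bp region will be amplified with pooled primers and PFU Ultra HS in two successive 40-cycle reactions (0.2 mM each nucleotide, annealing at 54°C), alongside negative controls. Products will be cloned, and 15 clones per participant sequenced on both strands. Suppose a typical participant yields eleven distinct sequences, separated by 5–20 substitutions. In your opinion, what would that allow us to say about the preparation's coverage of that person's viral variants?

The first question is whether eighty PCR cycles could have manufactured this diversity. Errors accumulate with actual doublings, and because reactions plateau, these probably total only 30–40. At roughly one error per million bases per doubling, the proofreading polymerase would contribute about 0.03 substitutions per 800 bp clone. Reverse transcription adds roughly another 0.03–0.1. One or two of the fifteen clones might therefore carry a stray change, but separations of 5–20 substitutions would require error rates tens of times higher. Primer sequences should be trimmed before comparison, since the pool can introduce differences of its own.

A second concern is a template bottleneck. The plasma contains 50,000 to 1.5 million genomes, so even 1% recovery as amplifiable cDNA would leave hundreds to thousands of templates. Eleven well-separated sequences also argue against a severe bottleneck, although primer mismatches could still underrepresent particular lineages.

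Recombination during the late cycles is more plausible, because incomplete strands can prime on related templates. Some clones may be chimeras, inflating the count of original haplotypes. However, this only reshuffles substitutions already present and requires a diverse starting population.

The result would therefore support the conclusion that the preparation contains multiple, substantially different nef sequences reflecting real variation in the participant's virus. It would not establish complete or proportional coverage. Eleven types among fifteen clones means that seven to ten were seen only once, suggesting that roughly half to two-thirds of the product consists of sequences not yet sampled. A variant making up 10% of the product would be missed about 21% of the time, and one at 5% about 46% of the time. The preparation is probably considerably more diverse than the clones show, but quantifying its coverage would require deeper sequencing against an independent plasma profile, such as one from single-genome amplification.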